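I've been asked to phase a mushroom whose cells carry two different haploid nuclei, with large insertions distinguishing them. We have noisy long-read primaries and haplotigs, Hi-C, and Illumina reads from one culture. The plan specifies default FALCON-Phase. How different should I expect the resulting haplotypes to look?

There's a tidying step upstream of the comparison, and it keeps only what matches. Cleanup biases a measurement whenever the waste contains the target. Rinsing salt from soil minerals also carries off carbon, probably by dispersing particles and dissolving organic matter, so that pool reads low.

My washings would be unaligned haplotig ends, rich in sequence peculiar to one nucleus. I suspect the haplotypes will look too alike, though I can't say by how much in a fungus.

FALCON-Phase cuts haplotigs down to their aligned spans, losing tens of megabases in some larger genomes. I'll compare minced length with input, allowing for unplaced haplotigs. Unless little is missing, I'll make placement report zero to full length for each placed haplotig. Merqury should then show hardly any additional missing read k-mers across both phases, and I'll compare the nuclei using unzip-style output.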